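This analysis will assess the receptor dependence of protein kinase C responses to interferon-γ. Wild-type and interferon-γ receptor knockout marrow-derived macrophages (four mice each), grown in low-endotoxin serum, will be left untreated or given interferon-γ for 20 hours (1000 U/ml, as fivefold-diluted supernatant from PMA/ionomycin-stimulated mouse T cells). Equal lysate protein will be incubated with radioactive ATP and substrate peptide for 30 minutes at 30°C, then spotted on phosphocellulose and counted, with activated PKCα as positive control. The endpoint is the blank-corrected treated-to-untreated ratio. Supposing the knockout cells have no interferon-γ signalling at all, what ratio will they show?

Consider what a knockout macrophage meets when you change its medium. It cannot sense interferon-γ, but a fifth of its surroundings is now T cell supernatant, which, unless the T cells were washed after stimulation, still contains PMA and ionomycin. Typical stimulation doses would leave roughly 3 to 16 nM PMA and 0.1 to 0.3 µM ionomycin after dilution, less whatever the T cells and plastic retained. PMA acts at low nanomolar concentrations, so this is probably an active dose, and low-endotoxin serum offers no protection against it.

Within minutes, PMA enters the cell's membranes and binds the C1 domains of conventional and novel PKCs, with calcium entry helping to recruit the conventional ones. No receptor is needed. The cell also encounters TNF, GM-CSF and other T cell products for which its receptors are intact, although these probably matter less than a direct PKC agonist.

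Over the following hours the stimulus persists, because PMA is cleared far more slowly than diacylglycerol. PKC held in its open conformation is dephosphorylated and degraded. By 20 hours, the cell is long past peak activation and has probably lost part of its responsive enzyme. Lysis then dilutes the calcium and disrupts the membranes that kept the remainder active, so the counts depend heavily on how much kinase survives. Your PKCα control shows that the assay works but reveals none of this history.

You therefore should not expect a ratio of 1, even with no interferon-γ signalling. My best prediction at 20 hours is below 1, through PMA-driven downregulation, although it could remain above 1 if depletion is modest and your lysate preserves activation. The size and direction need measuring, and a similar shift in both genotypes would not show receptor-independent interferon-γ action. Use low-endotoxin recombinant interferon-γ, which should give a knockout ratio near 1, and test the carryover with identically diluted, cell-free PMA/ionomycin medium.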